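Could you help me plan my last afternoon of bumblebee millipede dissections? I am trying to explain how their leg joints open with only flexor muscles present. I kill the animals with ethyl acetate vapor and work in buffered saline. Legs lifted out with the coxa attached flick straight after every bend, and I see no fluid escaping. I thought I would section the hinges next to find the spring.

A detached leg can still be hydraulic. Its narrow coxa may retain hemolymph, so each bend creates the pressure that straightens it, and there may be little spring to find.

Postpone sectioning. Film matched bends before and after removing the coxa, then free one joint by cutting midway through the segments on each side, leaving both ends open. If extension drags on for seconds and the freed joint stays bent, report probable local hydraulics. Pursue a spring if it remains fast. This test is only qualitative, so verify it by measuring torque under controlled pressure.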